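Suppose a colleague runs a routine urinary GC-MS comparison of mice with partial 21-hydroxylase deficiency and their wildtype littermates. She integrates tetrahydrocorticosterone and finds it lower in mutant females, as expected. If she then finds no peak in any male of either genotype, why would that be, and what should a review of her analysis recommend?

She should first examine the tetrahydroprogesterone bearing three additional hydroxyl groups, which rises in both sexes in adult humanized CYP21A2-R484Q mice. In that model, tetrahydrocorticosterone can go undetected even in healthy males, leaving no decrease to measure. Nobody knows why. Males may excrete little, or sensitivity or recovery may be inadequate. Her blanks therefore say nothing about disease severity.

Because strain and age might matter, she should compare this candidate with conventional metabolites in full scans from three or four mice per sex and genotype. If it separates genotypes best, she should adopt and validate it, keeping tetrahydrocorticosterone as support in females.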